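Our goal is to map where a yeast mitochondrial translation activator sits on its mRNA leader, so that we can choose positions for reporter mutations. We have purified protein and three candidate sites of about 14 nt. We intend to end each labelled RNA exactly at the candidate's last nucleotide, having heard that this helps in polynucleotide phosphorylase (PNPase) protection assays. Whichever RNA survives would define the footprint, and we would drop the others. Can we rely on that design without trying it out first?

No. Trimming is a sensible starting point, but it has not given the same outcome in every lab, so test it with your activator.

Consider what produces each reading. An RNA survives when digestion is blocked, and binding does not always block it: PNPase can destroy a short, tailed site that a protein binds. Loss therefore cannot exclude a candidate. Meanwhile, a surviving trimmed RNA ends where you chose to end it, so its length cannot locate the protein's edge. It follows that you need one experiment for protection and another for the boundary.

1. Make each candidate with a 0–1-nt tail and with an 8-nt tail, keeping everything else identical.
2. Hold trace labelled RNA with 1.2 µg activator on ice for 20 minutes in 14 µL of 20 mM Tris-HCl pH 8.0, 100 mM KCl, 10% glycerol, 1 mM spermidine, RNase inhibitor and 2 mM each of DTT, MgCl₂ and sodium phosphate. Digest with 0.2 µg PNPase for 30 minutes at 25°C.
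3. On a 20% denaturing gel, divide the full-length signal by that with activator but no PNPase. Adjust the assay if RNA survives in an equal-mass BSA control or a nonbinding RNA control.
4. Keep a tailed RNA that survives or yields an activator-dependent fragment. Use the trimmed version if it alone survives. If both disappear, confirm binding by gel shift, then try a longer site, less enzyme or Dis3.
5. For the boundary, make a separate 5′-labelled RNA with 9 nt upstream and 12 nt downstream of the site. Preincubate it with 0.8 µg activator for 20 minutes on ice in 14 µL of 50 mM Tris-HCl pH 7.5, 100 mM NaCl, 4 mM DTT, 2 mM MgCl₂ and RNase inhibitor. Add 0.3 µg yeast Dis3 for 30 minutes at 30°C.

Size any activator-dependent fragment, allow for Dis3 stopping a few nucleotides downstream of a site, and place your mutations in the candidate just upstream of that stop.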